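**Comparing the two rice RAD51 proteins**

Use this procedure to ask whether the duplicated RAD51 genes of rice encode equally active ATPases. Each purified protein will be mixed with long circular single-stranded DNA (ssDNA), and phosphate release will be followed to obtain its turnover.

1. Titrate DNA first. Excess long ssDNA slows wild-type human RAD51 and can conceal a nearly twofold turnover difference, so rice needs checking.
2. Test both proteins at 2 μM with 1 mM ATP and 0, 1.5, 3, 6 and 30 nucleotides per protomer, going higher if rates keep climbing.
3. Keep DNA storage buffer low and equal, so only DNA varies.
4. Measure binding separately, because matching peaks may conceal different affinities.
5. If either rate falls or their gap shrinks, compare at the faster protein's optimum. Otherwise, use 3 nucleotides per protomer if both have plateaued there, or the lowest ratio where they have.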